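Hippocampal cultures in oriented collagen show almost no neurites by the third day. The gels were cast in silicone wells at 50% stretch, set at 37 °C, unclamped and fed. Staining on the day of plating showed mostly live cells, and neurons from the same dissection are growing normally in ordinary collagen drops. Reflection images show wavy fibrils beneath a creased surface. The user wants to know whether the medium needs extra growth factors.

**The likely cause is unclamping after the gel has set.** This buckles fibrils and can kill most neurons over three days, even though they were rounded and initially stained as live. Healthy growth in the drops argues against a problem with the medium.

**Confirm the loss.** Run live/dead staining and a metabolic assay now, alongside unstretched gels. The link to late release rests on qualitative evidence, and its mechanism is unproven.

**Recast with an earlier release.** Fill the stretched wells with ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml. Unclamp after about five minutes at room temperature, while it is partly liquid. Then give it 30 minutes at 37 °C before feeding. Neurons tolerate even 50% stretch on this schedule, though alignment improves little beyond 30%.

**Adjust the wait using labelled collagen.** Shorten it if creases persist, and lengthen it slightly if fibrils are random. Keep the earliest time that gives good alignment, and accept the new cultures only after repeating the survival checks on day 3.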